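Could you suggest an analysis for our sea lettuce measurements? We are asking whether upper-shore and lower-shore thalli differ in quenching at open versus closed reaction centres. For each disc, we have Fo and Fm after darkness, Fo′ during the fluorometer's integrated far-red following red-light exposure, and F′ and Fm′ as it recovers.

Start by finding out whether your far-red makes the measuring light brighter, which would exaggerate Fo′ and make open centres look poorly protected. Switch it on and off over a nonliving fluorescent reference at unchanged settings, then multiply far-red readings by off/on.

After removing photosystem I fluorescence, preferably measured for your alga, compute open-centre quenching as (Fo/Fo′ − 1) × Fm/Fo.

Finally, select recovery points where centres have reopened and fit Fm/F′ − 1 versus Fm/Fm′ − 1, disc by disc. Because each pair is practically simultaneous, the gradient checks your open-to-closed ratio with little interference from relaxation.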